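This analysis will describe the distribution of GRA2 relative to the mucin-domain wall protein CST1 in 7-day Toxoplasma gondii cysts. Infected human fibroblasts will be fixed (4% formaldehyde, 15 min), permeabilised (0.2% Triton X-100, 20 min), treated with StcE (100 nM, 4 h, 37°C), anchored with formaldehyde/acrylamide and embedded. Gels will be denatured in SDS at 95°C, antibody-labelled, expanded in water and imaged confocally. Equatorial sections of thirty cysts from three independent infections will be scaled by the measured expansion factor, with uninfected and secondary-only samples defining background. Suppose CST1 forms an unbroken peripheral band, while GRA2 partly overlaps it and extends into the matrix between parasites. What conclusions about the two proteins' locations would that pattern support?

Let's suppose that our map is wrong even though the uninfected and secondary-only samples are clean. Those controls test background, so they cannot tell us whether the proteins moved. Working backwards, the step to examine is four hours of StcE before anchoring.

Could it dismantle the wall or strip the epitopes? StcE cuts densely O-glycosylated mucin regions, so CST1 is a substrate. However, we have already crosslinked the cyst with formaldehyde, and a selective cut need not release fragments tied to their neighbours. Serious loss should give us a faint, patchy or smeared wall, whereas we have an unbroken band. Some CST1 signal may be lost, but evidently enough remains to mark the boundary.

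Could digestion have released GRA2 from the wall into the matrix? GRA2 is not a mucin-domain protein, and it associates with the membranous network between parasites, so the matrix is a natural place for it. To create this pattern artificially, much of the fixed protein would have to detach, move and be recaptured. That is unlikely, and staining undigested, unexpanded cysts would readily check it.

We might also worry that a tough wall expands less than the gel, distorting the overlap. Loosening the mucin layer with StcE should reduce that problem, and a continuous band argues against tearing. Modest local distortion could affect measured widths, but would hardly turn a wall-only protein into one spread between parasites.

The pattern therefore supports CST1 marking a continuous cyst wall in the sections imaged, with GRA2 occupying both part of the wall region and the matrix in these 7-day cysts. Their distributions are overlapping but distinct. At roughly fourfold expansion, overlap means sharing a region at about 60–80 nm lateral resolution, so it does not establish direct binding, and the band's exact thickness remains an estimate from treated material.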